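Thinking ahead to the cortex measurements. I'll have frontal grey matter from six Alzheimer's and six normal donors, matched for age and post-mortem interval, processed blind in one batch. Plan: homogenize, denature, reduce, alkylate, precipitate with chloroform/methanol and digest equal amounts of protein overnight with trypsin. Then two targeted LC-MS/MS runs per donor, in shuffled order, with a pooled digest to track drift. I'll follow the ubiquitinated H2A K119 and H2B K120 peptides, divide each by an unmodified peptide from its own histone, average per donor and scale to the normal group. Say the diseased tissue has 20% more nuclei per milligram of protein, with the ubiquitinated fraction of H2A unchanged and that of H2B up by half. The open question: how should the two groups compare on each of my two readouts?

Let's set every normal signal to one. With equal protein digested and the same histone content per nucleus, the diseased samples bring 1.2 times as much of each histone. For H2A, the modified and reference peptides both rise to 1.2. For H2B, the modified peptide rises to 1.2 times 1.5, or 1.8, while its reference rises to 1.2. So the extra nuclei divide out.

Now we ask whether the choice of reference could upset that. Borrowing a peptide from another histone would make us depend on histone stoichiometry and relative recovery, but each of ours comes from the protein being measured. To erase the H2B increase, its reference would have to rise by half relative to total H2B in disease alone. That is implausible for a peptide shared across the main variants and away from heavily modified sites. A noisy reference could widen the scatter, but wouldn't systematically shift the groups.

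Next, the branched diglycine peptides digest and ionize differently from their references. Those factors keep us from reading absolute occupancy, but they should be the same in both groups and cancel when we scale to normal. Likewise, matched post-mortem intervals should make ubiquitin loss broadly proportional in both.

One background wouldn't cancel: iodoacetamide, if we use it, can add a double adduct to lysine with the same mass as diglycine, pulling a real difference towards one. It would have to be a sizeable share of the signal at that particular site, which is unlikely with mild alkylation. Chloroacetamide largely avoids it.

So we expect the H2A K119 readout to be about 1.0 in both groups, and the H2B K120 readout to be about 1.5 in Alzheimer's tissue against 1.0 in normal tissue. Neither needs a further correction for nuclear density.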